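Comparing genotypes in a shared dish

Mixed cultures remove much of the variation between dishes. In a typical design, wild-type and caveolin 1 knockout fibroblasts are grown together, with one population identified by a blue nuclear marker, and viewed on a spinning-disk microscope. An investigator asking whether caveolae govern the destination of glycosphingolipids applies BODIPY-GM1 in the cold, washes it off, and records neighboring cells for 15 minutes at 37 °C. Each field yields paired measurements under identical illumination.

The telling detail is that the lipid supply ends before the cells are warmed. Pairing reduces noise, but it cannot reveal a defect that has yet to develop. Budding of caveolae is slow and probably contributes little to early uptake, and missorting becomes visible after hours of surplus lipid. A longer recording adds none.

The shared dish should instead receive 5 µM albumin-complexed probe continuously for 3 hours at 37 °C, then a wash and a 1-hour chase. LysoTracker Deep Red is added at 20 nM late in the chase. Each living cell is scored as background-corrected BODIPY within the LysoTracker mask over whole-cell BODIPY. A channel offset exceeding one punctum's width estimates coincidental overlap. Knockouts are expected to show lysosomal puncta, while their wild-type neighbors keep a perinuclear pool. Sister dishes given cold binding alone or 15 minutes of uptake should show no genotype difference.

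Because published findings are inconsistent, readers should verify the pattern with independent clones and with the nuclear marker swapped. It says nothing about initial uptake rates.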